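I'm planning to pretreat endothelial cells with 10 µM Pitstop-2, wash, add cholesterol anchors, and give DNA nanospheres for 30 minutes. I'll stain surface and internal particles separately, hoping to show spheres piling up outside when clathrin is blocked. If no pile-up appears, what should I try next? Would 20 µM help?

Your prediction requires the inhibitor to leave everything upstream alone. Treatments often shift a linked process too, confusing the readout. In petals, for instance, iodide given to remove peroxide also raises the superoxide signal by an unknown route, leaving two explanations for any change.

Your linked process is attachment. Reduced attachment could erase the pile-up while exaggerating the apparent entry block.

In this system, inhibitor pretreatment lowers binding as well as uptake, even with cholesterol anchors, though the cause is unresolved. Expect both below control. Stay at 10 µM, since 20 µM stresses cells and disrupts binding. Normalise each stain to vehicle, and look for an internal ratio well below the surface ratio. Then confirm it against vehicle cells given fewer spheres to match the binding.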